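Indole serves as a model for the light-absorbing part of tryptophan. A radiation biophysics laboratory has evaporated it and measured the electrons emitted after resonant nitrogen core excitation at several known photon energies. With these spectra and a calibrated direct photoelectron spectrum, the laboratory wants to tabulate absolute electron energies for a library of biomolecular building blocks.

Energy conservation places each vibrational line at KE = hν − BE. A band's maximum, however, depends on the lines' intensities, which nuclear motion during core excitation alters. Even a dominant origin can become unidentifiable. It follows that a maximum's binding energy transfers reliably from the direct spectrum only when the envelope survives.

So compare every isolated one-hole band with its direct shape, at matched resolution and each photon energy. Use the most stable, regardless of which is sharpest. Its prominent peak, at direct binding energy BE_ref, belongs at hν − BE_ref. If it appears at KE_ref, add hν − BE_ref − KE_ref to all kinetic energies.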